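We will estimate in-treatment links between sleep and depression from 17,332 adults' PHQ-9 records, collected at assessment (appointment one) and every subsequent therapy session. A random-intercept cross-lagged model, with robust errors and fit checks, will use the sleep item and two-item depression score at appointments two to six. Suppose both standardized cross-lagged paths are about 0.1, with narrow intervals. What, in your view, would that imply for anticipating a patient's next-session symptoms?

A random-intercept cross-lagged model separates each patient's usual level from their session-to-session departures. Its cross-lagged paths ask whether a departure in one symptom predicts the other at the next session, beyond that symptom's own carryover.

Starting at appointment two omits any change just after assessment, which would matter if the aim were to describe the whole course from intake. Here the aim is links during treatment, and appointments two to six supply four relevant transitions. The assessment interval often includes a wait before therapy begins, so excluding it is reasonable and leaves the interpretation for these sessions intact.

Paths of about 0.1 imply a reliable but small link in each direction. Sleep that is one within-person standard deviation worse than expected predicts depression about a tenth of a standard deviation worse next time, and vice versa. Each accounts uniquely for roughly 1% of within-person variance. The narrow intervals make the average association precise, but it adds little to an individual forecast, which should rest mainly on the patient's usual level and latest score for that same symptom.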